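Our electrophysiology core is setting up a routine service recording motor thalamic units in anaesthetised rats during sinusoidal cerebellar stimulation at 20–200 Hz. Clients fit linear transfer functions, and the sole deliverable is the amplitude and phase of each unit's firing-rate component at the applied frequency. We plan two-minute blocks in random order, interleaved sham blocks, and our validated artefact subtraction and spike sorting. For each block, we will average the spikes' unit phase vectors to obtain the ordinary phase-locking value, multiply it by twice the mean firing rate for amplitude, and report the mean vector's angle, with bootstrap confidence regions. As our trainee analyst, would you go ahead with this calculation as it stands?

I need to check whether this calculation gives the quantity the clients want. For N spikes in a block of duration T, the phase-locking value is the magnitude of the summed unit phase vectors divided by N. Multiplying by twice the mean rate, 2N/T, leaves twice the magnitude of that sum divided by T. That is exactly the Fourier amplitude of the spike train at the stimulus frequency, in spikes per second, and the vector's angle gives its phase.

Would nonsinusoidal firing break this? Thalamic units under anaesthesia can burst or lock sharply, producing harmonics, but those are orthogonal to the fundamental over whole cycles. Each block contains at least 2,400 cycles, so a leftover partial cycle is negligible. Responses at other frequencies might interest a physiologist, but they are outside the deliverable.

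I also wonder about the upward bias of the phase-locking value at low spike counts. For an illustrative unmodulated Poisson unit firing at 10 spikes per second, 1,200 spikes give an amplitude floor of about 0.5 spikes per second, and bursting could raise that. However, the underlying complex coefficient does not have this magnitude bias, the confidence regions show when it is indistinguishable from zero, and the shams show the background. Switching to pairwise phase consistency would estimate squared locking strength and discard the phase, which would serve these clients less well.

Stimulus-locked artefacts or missed spikes could create false modulation, but subtraction and sorting are already validated, and I have no stated reason to reopen that. Slow changes in anaesthetic depth are spread across frequencies by the random order and tracked by the interleaved shams.

I see no material risk that this calculation misrepresents the requested amplitude and phase, so I would go ahead with it as it stands.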